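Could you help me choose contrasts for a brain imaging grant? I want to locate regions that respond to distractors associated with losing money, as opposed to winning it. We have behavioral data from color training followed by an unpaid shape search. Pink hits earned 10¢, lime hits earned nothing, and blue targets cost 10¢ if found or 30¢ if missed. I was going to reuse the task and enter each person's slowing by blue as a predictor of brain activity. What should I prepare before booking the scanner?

Rebuild the training first, because your contrasts depend on what blue taught people. Expected payoff when correct minus expected payoff when missed is +20¢ for blue. Finding it was well rewarded, so your loss map could be a reward map. Reanalysis cannot separate the two.

1. Change who pays for what. Mistakes and timeouts should leave the balance untouched for every color. A correct loss response should remove 10¢ on 80% of occasions and award 10¢ on the rest. Flip those percentages for gain and keep neutral at nothing. This is the essential change, as attending to the loss color now costs money.

2. Pilot outside the scanner with new volunteers. Start them at $10, run 600 trials with an 800 ms limit, and rotate color assignments. Explain just that they may win or lose. You might fear they will give up on loss targets, but expect accuracy only around five to ten points below gain. Review accuracy and timeouts per color and block.

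3. Match successful selections. Have the software pick whichever color has been answered correctly least often, choosing randomly when level. Otherwise, a weaker neural response might simply reflect less practice.

4. Establish the behavioral effect. Include gain, loss, neutral and no-trained-color conditions in the shape search, using neutral as the reference because former targets can distract anyway. Check for gain capture, test gain against loss, and obtain a Bayes factor for loss versus neutral. Plan for gain effects of only 10 to 20 ms, preferably with well over 45 people.

5. Look for intentional skipping. Ask everyone what made them win or lose, and expect about half to mention color. Test whether that awareness interacts with distractor condition. Skipping predicts loss capture, especially in that half. Seeing neither is reassuring, though inconclusive.

Then specify gain minus neutral, loss minus neutral and gain minus loss for imaging. Avoid staking the grant on loss slowing, which may disappear. Its absence would not tell you whether the color is suppressed, or how stronger punishments behave. Evidence that the schedule makes the difference is indirect, so consider proposing a randomized comparison of your old and new rules.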